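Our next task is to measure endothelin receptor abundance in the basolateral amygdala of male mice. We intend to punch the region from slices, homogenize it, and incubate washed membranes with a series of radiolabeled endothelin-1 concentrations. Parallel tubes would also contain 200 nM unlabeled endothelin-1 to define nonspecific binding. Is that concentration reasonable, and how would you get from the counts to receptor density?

That concentration is reasonable. Nanomolar endothelin-1 calls for caution when you record firing in living amygdala slices, where 1 nM stops evoked spikes and possibly disturbs vessels and recording stability too. Washed membranes have no working vessels or firing neurons, and a large excess of unlabeled peptide is exactly what you need to occupy their receptors.

Set up matched total and nonspecific tubes at every tracer concentration, with equal membrane protein in each. Let the tracer series span the expected dissociation constant while staying far below the competitor concentration. Keep protein low enough that less than about a tenth of the tracer binds, and allow ample time for equilibration, since this ligand dissociates slowly. Then filter, wash and count.

Subtract nonspecific from total counts, and convert the difference to femtomoles using the tracer's specific activity and your counter's efficiency. Fit specific binding to B = Bmax × L / (Kd + L), where L is free tracer concentration and Kd is the dissociation constant. Keep the 200 nM tubes, and report Bmax per milligram of protein.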